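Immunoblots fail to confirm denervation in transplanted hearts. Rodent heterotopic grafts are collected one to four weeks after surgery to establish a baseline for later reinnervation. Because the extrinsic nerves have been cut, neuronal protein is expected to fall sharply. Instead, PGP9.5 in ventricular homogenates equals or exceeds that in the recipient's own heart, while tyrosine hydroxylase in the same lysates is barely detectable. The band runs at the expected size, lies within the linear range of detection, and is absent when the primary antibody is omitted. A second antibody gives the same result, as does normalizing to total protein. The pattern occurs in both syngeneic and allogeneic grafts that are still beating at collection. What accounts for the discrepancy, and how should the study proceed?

The grafts are almost certainly extrinsically denervated, as the loss of tyrosine hydroxylase (TH) indicates. Your controls suggest that the PGP9.5 band is real, but this protein (UCHL1) is also made by cardiomyocytes, so a homogenate blot cannot measure innervation. Three things probably contribute:

1. Myocytes appear to supply most of the PGP9.5 even in healthy mouse ventricle, because their mass far exceeds that of the nerves. Cutting the nerves should therefore lower the band only modestly. The share in rats is less certain.
2. Induction best explains levels above those in the native heart. UCHL1 can rise in stressed cardiomyocytes, and possibly in activated fibroblasts and Schwann cells that have lost their axons. Ischemia, reperfusion and unloading cause remodeling even in beating syngeneic grafts, so rejection is not required.
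3. Intrinsic cardiac neurons are transplanted with the heart and survive. They are mostly cholinergic, and their ventricular projections retain PGP9.5, although this explains persistence better than an increase.

To distinguish these, stain matched graft and native ventricular sections for PGP9.5 with TH, vesicular acetylcholine transporter (VAChT) or synaptophysin. On adjacent sections, pair it with cardiac troponin, PDGFR-alpha and S100 to identify myocytes, fibroblasts and Schwann cells. Signal above native levels within those cells indicates induction, whereas VAChT-positive varicose fibers support surviving intrinsic innervation. Use confocal imaging, because denervated Schwann cell strands can resemble axons. If localization is ambiguous, use Uchl1 in situ hybridization to identify the producing cells.

For the main study, I would proceed as follows:

1. Replace bulk PGP9.5 with TH-positive fiber density as the primary endpoint in grafts and controls alike, and describe the baseline as sympathetic denervation.
2. Confirm it with ventricular norepinephrine, which should be profoundly depleted. Snap-freeze tissue promptly for this.
3. Set the baseline at one to two weeks in syngeneic grafts, since early regrowth is possible by four weeks. Include freshly excised donor hearts and native hearts as controls.
4. Sample fixed regions from base to apex, and record ventricular mass and myocyte size, because atrophy inflates fiber density.

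Later reinnervation should appear as returning TH fibers with recovering norepinephrine. Since some intrinsic cells express TH, use retrograde tracing to recipient ganglia or nerve stimulation if you need to prove host origin.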